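A mitochondrial biologist would naturally assume that a normal MT-CO2 band means a healthy complex IV. Yet I read that in cells with defective mitochondrial ribosomes, this subunit can persist while its partners and the enzyme's activity decline, possibly because a little synthesis sustains a long-lived protein.

Protein freezing has a similar trap. A small dose of additive keeps light scattering flat after thawing while saving almost nothing, because halting aggregate growth is much easier than keeping protein soluble. In both cases, the readout asks less of the sample than the conclusion does.

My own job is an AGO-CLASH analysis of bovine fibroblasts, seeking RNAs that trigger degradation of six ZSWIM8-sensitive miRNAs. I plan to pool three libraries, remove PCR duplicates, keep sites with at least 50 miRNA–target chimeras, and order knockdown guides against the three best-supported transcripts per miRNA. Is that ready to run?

My readout is undemanding too. Like the band or the flat trace, a pile of chimeras can appear without the function I care about. Any bound target can yield them, whereas a trigger usually has to pair extensively with the miRNA's 3′ region. That probably explains why counts can predict poorly in mice. I could spend every guide on ordinary targets and lose the trigger at my cutoff. Other labs' findings are mixed, and I don't know about cattle.

I'll drop the cutoff and treat chimeras simply as evidence of binding. The replacement rules come from known triggers: a perfect seed match, at most seven mismatches in a row after it, six or more pairs in a row within the last 13 nucleotides, and positive phyloP conservation for both segments. I'll sort by predicted free energy of the 3′ region alone, most negative first, and compare where known triggers land under each ranking before ordering guides.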